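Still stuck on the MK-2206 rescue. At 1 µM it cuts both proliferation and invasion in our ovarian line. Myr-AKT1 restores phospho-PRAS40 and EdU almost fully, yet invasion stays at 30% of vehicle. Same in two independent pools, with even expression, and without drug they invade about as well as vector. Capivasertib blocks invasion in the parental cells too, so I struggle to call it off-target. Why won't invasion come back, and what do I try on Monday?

I suspect you've restored the wrong isoform. Both drugs inhibit all three AKTs, and ovarian cancer invasion often depends on AKT2, which stays inhibited in your rescue. Alternatively, invasion may need AKT activity that is localised and reversible, which a permanently membrane-anchored kinase can't supply. PRAS40 is a shared substrate, so would look rescued either way.

On Monday, start separate AKT1, AKT2 and, if expressed, AKT3 knockdowns in parental cells at 10 to 20 nM siRNA. At 48 to 72 hours, blot to confirm each depletes only its target, and assay invasion and EdU, with parallel cell counts. If the isoforms divide the work, EdU should follow AKT1 and invasion another. If single knockdowns do nothing, combine them to test redundancy.

Meanwhile, obtain non-myristoylated AKT1 and AKT2 carrying W80A, which confers MK-2206 resistance, and compare them under drug at near-endogenous expression. Rescue by AKT2 alone points to isoform, whereas rescue by AKT1 W80A implicates the myristoyl anchor. If neither works, try both together, or AKT3 if its knockdown reduced invasion, before looking outside AKT.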